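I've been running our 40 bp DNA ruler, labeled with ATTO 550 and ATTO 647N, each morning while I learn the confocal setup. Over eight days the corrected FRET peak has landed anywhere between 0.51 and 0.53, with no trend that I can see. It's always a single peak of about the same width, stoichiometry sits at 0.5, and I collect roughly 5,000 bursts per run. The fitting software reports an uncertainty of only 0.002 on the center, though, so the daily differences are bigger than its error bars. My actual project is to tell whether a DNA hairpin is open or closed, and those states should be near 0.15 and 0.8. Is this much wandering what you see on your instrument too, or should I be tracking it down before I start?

That much wandering is normal for a confocal setup, and I wouldn't track it down. A corrected peak that stays within 0.01 of 0.52, with steady width and stoichiometry, is good performance.

The software's 0.002 only describes how precisely that day's bursts locate the center. It leaves out small daily changes in alignment, background and correction factors. For example, a 4% change in gamma moves a mid-range peak by about 0.01. Use the standard deviation of your eight values as your repeatability. Your hairpin states are 0.65 apart, about 30 times your entire spread.

As you start on the hairpin:

1. Keep running the ruler each session and log its center, width and brightness. Investigate a shift beyond about 0.03, a steady trend or a second peak, starting with alignment and background.
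2. Select bursts by stoichiometry, roughly 0.3 to 0.7, so that donor-only molecules aren't counted in the open state at 0.15.
3. Hold salt and temperature constant, since both shift the balance between open and closed.
4. Run a quick NaCl series, from about 10 to 500 mM, to confirm the assignment. The closed population should grow with salt.

If you see bursts between the two peaks, the hairpin may simply be switching during its millisecond transit through the focus.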